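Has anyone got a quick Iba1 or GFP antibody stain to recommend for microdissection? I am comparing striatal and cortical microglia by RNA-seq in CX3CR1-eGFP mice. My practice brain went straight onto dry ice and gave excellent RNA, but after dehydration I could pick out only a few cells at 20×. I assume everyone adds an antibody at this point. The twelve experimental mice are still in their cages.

You probably won't need one. Faint eGFP is typical of brain frozen without pretreatment, and sucrose beforehand can keep the native signal usable right through xylene. Don't reach for paraformaldehyde either, as you would recover less RNA in worse condition.

Take another practice mouse and flush it with 20 ml PBS, then the same volume of 20% sucrose in PBS. Give the unfixed brain a refrigerated overnight bath in 30% sucrose in PBS. Next morning, freeze it in −40 °C isopentane, and leave it at −80 °C for at least a day.

Put frozen 8-µm sections immediately into 70% ethanol, then 95% and two changes of 100%, allowing sixty seconds each. Follow with two five-minute xylenes and a full hour of vacuum, then capture inside three hours.

Judge brightness only when the slide is thoroughly dry, and scrape the remainder for a RIN, which can still top 8. Do check both, as the approach comes from a single lab. Save antibodies for a failed pilot. None of this applies to the brain you already froze.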